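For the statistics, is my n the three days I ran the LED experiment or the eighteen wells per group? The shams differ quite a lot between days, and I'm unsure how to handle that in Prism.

Your n is three, assuming each day used a separately prepared culture. The wells are technical replicates, and treating them as eighteen independent observations would overstate your certainty. Shifting shams are common, and pairing by day handles them.

- Subtract any blanks, then average the wells for each group on each day.
- Make a Column table with Sham and LED as columns and one row per day.
- Choose a ratio paired t test if the effect is roughly proportional to the baseline, as is usual for fluorescence. All values must be positive. Use an ordinary paired t test if you expect a constant absolute difference, and decide before looking at P values.
- With several doses, use repeated measures one-way ANOVA on the logged means, matched by day, followed by Dunnett's comparisons against sham.

Avoid setting every sham to 100% and running an unpaired test, because the control then has no variance. Normalizing just for display is fine.

Plot the three pairs joined by lines and report the geometric mean ratio with its 95% confidence interval, stating "three independent experiments, six wells per group in each" if they were evenly split. Three pairs give little power, so a nonsignificant result won't show that the light does nothing. For your next experiment, plan five or six days with fewer wells.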